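Repeating a measurement cannot test a choice that every repeat shares. Ask women to make men's faces most attractive in frontal photographs, and one panel after another slims them. Present 3D models from two angles, and that preference can disappear. Nobody knows why, and recruiting more people to judge photographs would never reveal it.

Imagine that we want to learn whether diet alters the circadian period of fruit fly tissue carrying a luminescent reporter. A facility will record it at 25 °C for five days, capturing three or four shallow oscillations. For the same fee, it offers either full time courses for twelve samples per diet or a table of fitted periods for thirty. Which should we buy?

The table offers more repeats of one method. Its samples are the extra judges, and its fitting routine is the photograph. The cases share only a logic, but weak rhythms in cultured cells give further grounds for suspicion. There, different period estimators can yield significant effects of opposite sign, probably because successive cycles differ in shape. If fly tissue does likewise, thirty samples could lend confidence to a spurious change in either direction.

Buy the time courses, which let us check. Over one common window, compare diets separately by a damped cosine fit and by the spacing of peaks, troughs, rising crossings and falling crossings, correcting for five tests. If the directions match, report the range. If significant results clash, report that diet's effect on period remains undetermined.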